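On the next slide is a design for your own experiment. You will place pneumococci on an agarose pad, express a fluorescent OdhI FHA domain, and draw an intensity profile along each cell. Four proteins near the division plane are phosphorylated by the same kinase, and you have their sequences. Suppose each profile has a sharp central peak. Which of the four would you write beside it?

A peak forms wherever the sensor is held in place, which depends on a target's concentration and accessibility as well as affinity. In pneumococcus, this signal depends on phosphorylated DivIVA. Swapping its motif with MacP's weakens recruitment without redirecting it, and residues outside the motif contribute, so sequence matching is unsafe. Instead, change each candidate's phosphoacceptor threonines to alanine, one protein at a time. Confirm by blot that the others stay phosphorylated, and image beside wild type. Expect the DivIVA mutant to lose the peak, and then label it as dependent on DivIVA phosphorylation.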